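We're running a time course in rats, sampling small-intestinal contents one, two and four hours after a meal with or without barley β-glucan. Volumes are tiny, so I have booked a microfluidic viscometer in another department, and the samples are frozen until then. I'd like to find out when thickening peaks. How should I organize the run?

Heat half of each supernatant, sealed, at 80°C for 10 minutes, then mix and cool it. Otherwise, freezing and thawing can hide the entire β-glucan peak, whatever the instrument. Run heated and unheated halves at matching temperature and shear rate, allowing for a hundredfold rise or more, and report both. Heat the controls too, as they roughly double, and subtract heated control from heated treatment at each time. This gives recoverable thickening capacity. Its agreement with fresh digesta is untested, so compare a few fresh samples if you can.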